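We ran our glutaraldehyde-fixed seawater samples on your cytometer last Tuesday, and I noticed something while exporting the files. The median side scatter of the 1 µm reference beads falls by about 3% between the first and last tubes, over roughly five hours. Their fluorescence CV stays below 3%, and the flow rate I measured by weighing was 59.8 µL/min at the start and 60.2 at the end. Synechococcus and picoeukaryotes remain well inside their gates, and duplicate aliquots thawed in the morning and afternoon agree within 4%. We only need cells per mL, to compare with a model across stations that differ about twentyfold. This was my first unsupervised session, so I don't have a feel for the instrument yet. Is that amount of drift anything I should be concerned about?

No, a 3% drift in bead side scatter over five hours is ordinary, and it won't affect your counts. Small shifts like that commonly come with temperature changes in the optics and fluidics.

Cells per mL depends on counting the right events and knowing the volume analysed, and you have checked both. The populations stayed inside their gates, and the flow rate changed by less than 1%. Your morning and afternoon duplicates test the whole procedure, and their 4% difference is negligible against a twentyfold range.

Use 60.0 µL/min for the session. Divide each count by the volume run (0.060 mL per minute of acquisition), and allow for any dilution from fixative and beads. There is no need to correct for drift or rerun anything. Keep the bead values and instrument settings as a baseline for your next session.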